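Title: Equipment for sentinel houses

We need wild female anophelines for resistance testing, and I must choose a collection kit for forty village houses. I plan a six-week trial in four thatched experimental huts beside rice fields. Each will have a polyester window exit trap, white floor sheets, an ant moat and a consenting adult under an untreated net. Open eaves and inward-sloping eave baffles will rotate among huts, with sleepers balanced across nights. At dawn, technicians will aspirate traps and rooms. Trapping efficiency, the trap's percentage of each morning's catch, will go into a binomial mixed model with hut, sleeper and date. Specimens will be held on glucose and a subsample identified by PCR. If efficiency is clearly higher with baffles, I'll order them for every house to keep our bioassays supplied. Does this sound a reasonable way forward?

Trapping efficiency describes where the recovered mosquitoes are at dawn. It rises when more reach the window trap, but also when fewer remain in the room, and it contains no information about those that never entered or left through the eaves. Bioassays, however, depend on the number of healthy females brought back.

That distinction matters because baffles can alter both entry and exit. By obstructing escape through the eaves, they should redirect departing mosquitoes toward the window, but the narrowed opening may also admit fewer, an effect on which experimental results disagree. As a purely illustrative case, an open hut might yield forty females with sixteen in the trap, while a baffled hut yields twenty with fourteen in the trap. Efficiency climbs from 40 to 70 percent although both the trap catch and the total have fallen. Baffles could well increase the yield instead, but a higher percentage would appear under either outcome. Adjusting for hut, sleeper and date cannot separate them, because the binomial model takes each morning's total as given.

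Other ways of distorting the catch are reasonably covered. Ant moats and white sheets limit the loss of fallen specimens, untreated nets avoid insecticidal repellency and killing, and rotation balances proximity to the rice fields. PCR should reveal whether the intended species are being collected. Village houses may be leakier than experimental huts, so the size of any benefit could differ, but that does not undermine the huts as a first comparison.

The trial should go ahead with one change: base the purchase on the number of live, testable female anophelines collected per hut-night, analyzed with a negative binomial mixed model using the same terms. That count should cover the trap alone if village collections will use only traps, or trap plus room if houses will also be aspirated. It is very likely that efficiency alone cannot settle this choice, and relying on it risks equipping forty houses for no gain. Whether baffles actually improve supply remains open.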